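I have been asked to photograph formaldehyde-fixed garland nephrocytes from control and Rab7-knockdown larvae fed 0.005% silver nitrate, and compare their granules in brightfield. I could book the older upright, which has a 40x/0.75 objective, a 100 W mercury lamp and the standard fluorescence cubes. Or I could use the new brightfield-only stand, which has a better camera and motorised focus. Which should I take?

I will be judging how much is there from how dark it looks, and the deposit is sensitive to light. Such material can be plentiful yet faint until illumination changes its form, so the stand that records best may not be the one that shows most.

Unexposed silver inclusions can be merely yellowish. On the new stand, my controls could look nearly as empty as defective cells, and I would understate the knockdown's effect. UV turns the inclusions permanently brown, probably by reducing silver compounds to metal.

So I will book the upright and use its UV on purpose. I will warm up the lamp, find each cluster in brightfield, expose it through the DAPI cube for a timed 10 seconds, and return to brightfield for the photograph. Every cluster gets that dose, even apparently empty ones, with the same objective, attenuation and diaphragm and no overlapping exposures. Camera settings will be fixed on a control that has already been browned.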